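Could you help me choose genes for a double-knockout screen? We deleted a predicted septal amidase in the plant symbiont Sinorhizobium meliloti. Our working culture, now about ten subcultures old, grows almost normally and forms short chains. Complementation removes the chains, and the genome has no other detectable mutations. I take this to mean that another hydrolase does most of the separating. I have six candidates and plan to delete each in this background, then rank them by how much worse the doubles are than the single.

Your ranking and your case for redundancy both depend on the single mutant's severity, so establish that first. Roughly five passages can erase much of an amidase mutant's growth and chaining defect without leaving a suppressor that sequencing detects. This is known only qualitatively in one species, but your culture has had ample opportunity.

1. Remake several independent singles unless you froze them at isolation. Keep small or tacky colonies, freeze immediately and record their phenotypes on agar.
2. Subculture them and the parent to passage ten, counting construction and saving intermediates.
3. Compare early and late stocks together after minimal regrowth. Score growth, texture and complete chain-length distributions separately, using gentle light microscopy to retain long chains and clumps.
4. Sequence both stages and complement the new isolates, remembering that neither proves severity was preserved.

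If fresh singles are much sicker, report both states with passage numbers and use the earliest as your baseline. Your current strain would then mainly reveal what adapted cells depend on. If the stages agree, proceed with the screen. Either way, score doubles promptly against singles with matched histories, or a difference in passaging could masquerade as a genetic interaction.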